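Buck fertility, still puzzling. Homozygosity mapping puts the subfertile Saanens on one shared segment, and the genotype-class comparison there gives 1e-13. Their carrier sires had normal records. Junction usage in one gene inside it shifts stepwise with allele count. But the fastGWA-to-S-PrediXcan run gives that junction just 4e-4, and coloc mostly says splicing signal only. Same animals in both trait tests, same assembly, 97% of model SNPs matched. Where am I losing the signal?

You are most likely losing it at the fastGWA step, which fits an additive model to what looks like a recessive trait. A shared homozygous segment and normal carrier sires both point that way. Splicing can change with each allele while fertility suffers only when both copies are affected. Your genotype-class test captures that, but an additive slope is diluted by normal heterozygotes, especially when homozygotes are rare. S-PrediXcan and coloc both inherit those weakened statistics, hence the splicing-only verdict.

To confirm it, fit the segment or its best tag in one mixed model with additive and dominance terms, keeping the same covariates, and compare with recessive coding (0, 0, 1). You should see carriers resembling noncarriers, and the recessive test recovering much of the 1e-13. If that test is also weak, check whether the original comparison accounted for sire families. If the additive SNP result is already strong, look instead at whether the junction's weighted SNPs tag the haplotype, which 97% matching doesn't guarantee.

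Assuming it is recessive, rescan with both (0, 0, 1) and (1, 0, 0), using GEMMA with recoded dosages, for example. Require minor allele and tested homozygote frequencies above about 0.5%. Keep the coding with the smaller P value at each variant, reversing the sign for (1, 0, 0) so all effects refer to the alternate allele. Feed those statistics, unthresholded, into S-PrediXcan with your existing models, since dosage weights and recessive statistics can still identify the same haplotype. Run coloc.abf on the same statistics against the ordinary additive sQTL results (SuSiE would need LD calculated from the recoded genotypes).

Treat the junction's P value as approximate, because picking between codings inflates significance and dosage LD only approximates the correlations between recessive tests. Check for inflation away from the peak, require H4 above 0.8, and confirm that conditioning on the best colocalized variant, coded recessively, removes the peak. You can also predict junction usage per buck, or use measured values, and fit fertility with a threshold or spline.

Even a high H4 won't separate variants carried on one long haplotype. Sequence a few affected bucks and their sires, filter for variants homozygous only in affected animals, and look first near that junction's splice sites, keeping coding variants elsewhere in the segment in view. Then confirm the transcript by RT-PCR in testis across all three genotypes and see whether it disrupts the reading frame. Genotyping more bucks is worthwhile too, since recombinants can narrow the interval.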